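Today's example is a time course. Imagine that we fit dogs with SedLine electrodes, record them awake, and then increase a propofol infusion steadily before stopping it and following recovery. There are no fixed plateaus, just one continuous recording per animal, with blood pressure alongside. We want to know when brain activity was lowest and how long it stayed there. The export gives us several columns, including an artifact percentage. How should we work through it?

Put the raw EEG beside the suppression ratio and muscle activity before you believe anything the artifact column seems to say. It can mislead you in two ways. In dogs, this monitor sometimes flags a heavily suppressed trace although nothing has moved, so deleting flagged minutes can shorten the very period you are timing. Yet heavy suppression can also pass almost unflagged, so a low value offers no reassurance about depth.

With propofol, as with isoflurane, average artifact at peak suppression may be lower than it was awake. With sevoflurane it may be much higher. We cannot explain that difference. Perhaps noise dominates when the cortex falls silent, but that idea is untested, and all of this rests on little evidence.

Begin, then, by making two predictions for each phase, one for movement and one for suppression. Waking dogs should give moderate artifact, continuous anesthetic EEG hardly any, and heavy suppression either much or little. Next, make a pilot recording with all four signals exported together, to learn when your infusion flattens the trace and how the monitor responds.

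Once you have the data, summarize every dog in every phase before taking means, because scatter at depth is wide. Within each dog, graph artifact against suppression and against muscle activity, without using one to estimate another.

Now open the flagged segments. Is muscle activity high? Suspect movement. Is impedance poor? Suspect an electrode. Is the line nearly flat with neither problem? Suspect suppression, and look at the infusion rate and blood pressure.

Recovery gives you a useful test, since flags caused by suppression should fade as continuous activity returns with the electrodes untouched. Score the trace yourself as well, using 100 × suppressed time / total time, and compare that with the displayed ratio. Last, state how much each phase lost to cleaning, and show your timings with and without those exclusions.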